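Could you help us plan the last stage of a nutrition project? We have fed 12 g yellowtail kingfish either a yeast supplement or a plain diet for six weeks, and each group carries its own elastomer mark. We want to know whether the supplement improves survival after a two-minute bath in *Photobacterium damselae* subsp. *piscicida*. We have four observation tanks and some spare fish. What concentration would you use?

Settle the entry site first. Undamaged kingfish die only sporadically after short baths, even at 10⁷ CFU/mL, whereas a small wound makes mortality follow dose. With ethical approval, give every fish one 1–2 mm tail cut under anesthesia immediately before bathing. Support for this is limited, so try 10⁴–10⁷ CFU/mL on cut and uncut plain-diet spares, aiming for 60–80% mortality. Mix both diet groups equally in each tank, since spread to uninjured fish is rare, and hold cut, sterile-bath controls there and on separate water. Any benefit the supplement gives to skin or mucus may go undetected.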